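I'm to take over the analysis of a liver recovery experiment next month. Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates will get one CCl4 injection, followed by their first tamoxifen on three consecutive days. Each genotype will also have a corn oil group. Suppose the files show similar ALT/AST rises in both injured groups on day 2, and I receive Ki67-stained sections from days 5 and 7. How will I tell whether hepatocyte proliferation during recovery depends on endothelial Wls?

Most people would start by counting Ki67-positive hepatocytes and comparing the genotypes at each time point. That reading depends on both groups having had a similar injury to recover from.

It breaks down when endothelial Wls is already gone on the day of a single CCl4 dose. Those mice show no detectable injury, despite keeping some Cyp2e1-positive pericentral cells, so a quiet liver might just have nothing to replace. My animals, though, will meet CCl4 before they ever receive tamoxifen, and their day 2 enzymes rise alike. The ordinary comparison answers my question.

I'll code the slides, sample fields in the same way throughout, and divide Ki67-positive hepatocyte nuclei by all hepatocyte nuclei counted. Each mouse contributes one value. For each day, I'll fit genotype, treatment and their interaction, which asks whether the rise above the corn oil baseline differs between mutants and controls.

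If the mutants' rise is smaller, I'll report that losing endothelial Wls reduces proliferation at those stages of recovery. The analysis can go ahead as planned.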